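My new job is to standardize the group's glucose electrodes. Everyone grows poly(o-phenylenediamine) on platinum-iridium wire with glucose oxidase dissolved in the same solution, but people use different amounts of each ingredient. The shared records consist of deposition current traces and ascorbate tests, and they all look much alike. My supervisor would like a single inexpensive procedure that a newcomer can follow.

What would these records look like if a film had trapped almost no working enzyme? They could look just the same, because the polymer seals itself either way. The deposition traces will not even rank the barriers for me. I need glucose measurements.

The ingredient to protect is the monomer. Thinning it from hundreds of millimolar to about ten can reduce sensitivity by tens of times, even though enzyme then makes up more of the mixture. With concentrated monomer, a fivefold cut in enzyme should hardly show.

My reference bath will contain 300 mM monomer and 5 mg/mL enzyme, deposited for 15 minutes at +0.7 V versus saturated calomel. I will try 1 mg/mL enzyme first. Only afterward will I lower the monomer, in steps, with several reference electrodes alongside each time. I will compare glucose slopes and adopt whichever bath gives the least ascorbate current per unit of glucose current at 1 mM each.

Published experience is mixed and no safe minimum is known, so those reference electrodes must decide the matter here.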